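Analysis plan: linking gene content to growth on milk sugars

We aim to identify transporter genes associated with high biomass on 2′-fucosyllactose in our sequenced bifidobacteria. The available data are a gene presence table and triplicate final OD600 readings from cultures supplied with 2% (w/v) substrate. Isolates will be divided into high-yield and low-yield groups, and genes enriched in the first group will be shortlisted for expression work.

Each endpoint arises from one strain responding to one sugar concentration. Treating it as growth capacity assumes that yield levels off with excess sugar. Yield can instead peak and decline, leaving the 2% reading at little more than half the maximum. Capable strains could therefore enter the low group and distort every gene association.

Phenotypes will be settled before any genes are tested.

1. A known utilizer and all weak or moderate isolates will be grown at 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2%, with constant inoculum and medium strength. Biological triplicates will be followed for 72 hours alongside lactose and no-sugar controls.
2. Peaks in blank-corrected final OD will be confirmed independently, and shortfalls calculated as 1 − (OD at 2% / peak OD).
3. The collection will be rescreened near the typical peak and at a second concentration. Associations will use the revised groups, with all reassignments reported.

No blanket correction will be applied, because the decline has not been established across strains or media. Low yields will not be attributed to acid sensitivity from these endpoints.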